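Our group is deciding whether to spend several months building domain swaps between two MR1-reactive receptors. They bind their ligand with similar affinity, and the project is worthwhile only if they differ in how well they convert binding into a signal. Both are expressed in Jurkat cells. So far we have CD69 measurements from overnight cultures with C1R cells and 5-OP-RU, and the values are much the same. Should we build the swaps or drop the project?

Measure CD69 again at about 4 hours before deciding. The reason follows from how the marker accumulates.

Let y be the fraction of maximal CD69 reached, and suppose that it rises in proportion to signal strength s and the room remaining. This simplified picture gives dy/dt = s(1 − y), so y = 1 − exp(−st).

At low doses, take s = eD, where e is receptor efficiency and D is dose. Equal responses at the same time then require e₁D₁ = e₂D₂, giving:

e₁/e₂ = D₂/D₁.

Your decision depends on this ratio. However, as t grows, y approaches 1 for both receptors, and the remaining difference disappears into noise. Your overnight match could thus reflect equal efficiencies or a gap of roughly tenfold.

To obtain the ratio, proceed as follows.

1. Establish that surface CD3, and ligand binding per unit of CD3, are comparable.
2. Treat C1R cells with 0.0001–1 nM 5-OP-RU, and add 50,000 to 100,000 Jurkat cells in each of three wells per dose.
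3. Run vehicle, receptor-negative and plate-bound anti-CD3 controls alongside them.
4. End every condition at 4 hours. The same saturation argument applies to anti-CD3.
5. Label for viability, CD3, CD20 and CD69, and measure CD69 intensity and frequency among live CD20-negative events.
6. Interpolate the doses producing the same submaximal response, and divide the larger by the smaller.

A reproducible gap with matching anti-CD3 responses justifies exchanging variable domains. Discard any resulting chimera with impaired binding or anti-CD3 responses. If no gap appears, look earlier or assay CD3ζ phosphorylation before abandoning the project.

The model does not supply the best time, and 4 hours is a starting point with modest support. Confirm through samples at 2, 4, 6 and 20 hours that your chosen time catches the stronger line on its way up.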